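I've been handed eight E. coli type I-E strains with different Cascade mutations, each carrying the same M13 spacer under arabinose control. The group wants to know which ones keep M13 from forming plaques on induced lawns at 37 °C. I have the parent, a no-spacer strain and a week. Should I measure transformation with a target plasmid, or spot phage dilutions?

Some of these mutants may be feeble, and a demanding test lumps feeble performers with those that do nothing. With Cascade, a variant can allow full plaquing while still rejecting plasmids, probably because repeated infection outruns a partial defence. If I had to say which mutants retain any interference, I'd transform pre-induced cells with target, escape and empty plasmids.

But that error needs me to read "no protection" as "no activity", and the group is asking about protection itself. A mutant that hinders plasmids yet lets M13 plaque freely belongs on the unprotected list.

Phage it is. I'll spot tenfold dilutions on induced lawns of all ten strains, divide each titre by the no-spacer titre, and report those ratios as protection against M13.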